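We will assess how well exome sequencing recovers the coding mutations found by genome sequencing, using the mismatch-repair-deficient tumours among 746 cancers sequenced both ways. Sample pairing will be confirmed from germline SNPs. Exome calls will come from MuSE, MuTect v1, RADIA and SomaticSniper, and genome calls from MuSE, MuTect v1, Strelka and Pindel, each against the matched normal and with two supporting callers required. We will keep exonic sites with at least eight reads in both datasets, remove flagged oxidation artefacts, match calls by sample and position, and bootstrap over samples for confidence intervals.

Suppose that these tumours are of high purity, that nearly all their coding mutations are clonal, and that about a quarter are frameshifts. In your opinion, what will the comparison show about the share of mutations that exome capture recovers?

High purity and clonality should make these mutations easy to detect, with most heterozygous changes present in something approaching half the reads. Sites near your eight-read minimum will lose a few calls, but typical exome depth is much greater, so I would expect sampling to cost only a modest fraction.

The larger issue is what each set of callers can report. MuSE, MuTect v1, RADIA and SomaticSniper all call single-base substitutions, so your exome pipeline has no indel caller. On the genome side, Strelka and Pindel both call indels and can together satisfy the two-caller rule. Frameshifts can therefore enter the genome reference set but cannot enter the exome set, however clearly the captured reads show them. In mismatch-repair-deficient tumours, that is a quarter of the mutations, plus any in-frame indels. Requiring Strelka and Pindel to agree will drop some homopolymer indels and reduce their share of the reference, but every one that remains will be an exome miss.

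Your coverage filter also narrows the question. Exons that capture poorly are removed before the comparison, so you are measuring calling at adequately covered sites and excluding the clearest failures of capture.

I expect overall recovery to be capped near 75% if frameshifts make up a quarter of the genome calls, and to land at roughly 65–72% if substitution recovery is around 90–95%. Frameshift recovery will be essentially zero. The bootstrap may put a tight interval around that figure, but the shortfall will mostly reflect the software and should not be attributed to exome capture.

Before comparing, run Strelka and Pindel on the exomes under the same consensus rule, and left-align and normalise indels in both sets so that repeat-associated events match. Report substitutions and indels separately, along with the fraction of genome mutations excluded for low exome coverage. If recalling is impossible, restrict the claim to substitutions.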